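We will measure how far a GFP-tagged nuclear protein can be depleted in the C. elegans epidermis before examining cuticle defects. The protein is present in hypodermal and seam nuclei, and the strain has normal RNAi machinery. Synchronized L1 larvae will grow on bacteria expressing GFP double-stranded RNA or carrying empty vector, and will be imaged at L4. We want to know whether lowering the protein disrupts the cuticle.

We will treat this as an ordinary systemic knockdown and expect both epidermal tissues to be affected. That expectation can fail when the RNA is transcribed inside one tissue. For example, a hypodermal hairpin driven by dpy-7syn1, which lacks the native promoter's weak activity in dividing seam cells, can leave seam GFP bright. Results on such spread are mixed between labs, so those designs need reporter checks. Our larvae ingest the RNA, however, and the seam does not depend on receiving it from a hypodermal transgene.

The standard comparison therefore applies. We will set an unsaturated exposure for each tissue on empty-vector animals and keep it for treated animals. After subtracting background, we will average nuclear intensities within each tissue of each worm. Fractional depletion will be one minus the ratio of the treated mean to the control mean, calculated for each independent experiment.

Cuticle defects will be scored blind to treatment. Any difference will be attributed to systemic loss of the protein, without assigning a tissue of action.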